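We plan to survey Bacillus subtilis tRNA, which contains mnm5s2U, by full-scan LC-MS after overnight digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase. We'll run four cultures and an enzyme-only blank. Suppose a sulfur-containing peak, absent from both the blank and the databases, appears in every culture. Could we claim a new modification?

Contamination from the enzymes is the usual objection, and your blank covers that. However, you would be inferring what cells contain from what survives a reactive treatment. Procedures can build new species from genuine material, which then reads low. In PCR, strands from two splice forms can pair into hybrids that pass for additional transcripts, although the mechanism differs.

Your digest could likewise turn a known nucleoside into an apparent discovery. These enzymes can release some mnm5s2U as an unidentified product 154 Da heavier, so suspect that first. Free mnm5s2U can then undercount even with little undigested dinucleotide and good spike recovery.

See whether your peak lies at m/z 458.1 ± 0.2 in positive mode and gives the modified base's fragments. Then digest a known amount of an oligonucleotide containing mnm5s2U. If the peak appears there too, count it toward mnm5s2U and drop the claim.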